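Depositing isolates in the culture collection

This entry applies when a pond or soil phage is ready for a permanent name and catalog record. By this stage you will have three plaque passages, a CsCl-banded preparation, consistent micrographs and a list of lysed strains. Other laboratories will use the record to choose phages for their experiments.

Count the genomes before naming a phage, and list hosts under the stock until then.

1. Deeply sequence nuclease-treated particles, because look-alike phages can remain together through picking and banding. The frequency is unknown, so check every deposit.
2. Assemble all clean reads de novo and inspect every viral contig, since the best may have a companion. Assign one name if one genome explains essentially all viral reads.
3. If several appear, screen fresh plaques by genome-specific PCR, since single plaques can carry both.
4. Regrow, resequence and reassay single-marker lysates to establish their own hosts. Catalog inseparable genomes as co-occurring phages.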